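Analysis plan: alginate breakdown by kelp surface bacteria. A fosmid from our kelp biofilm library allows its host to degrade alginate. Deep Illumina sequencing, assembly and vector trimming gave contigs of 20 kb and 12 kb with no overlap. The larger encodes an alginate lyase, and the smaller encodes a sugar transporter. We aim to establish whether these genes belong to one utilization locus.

Linkage will be scored as unknown until the construct is resolved. The circle could hold two unrelated inserts separated by two vector copies, which short-read assembly collapses and trimming removes. The ordinary 32 kb total cannot exclude this, since adding two 8 kb backbones gives a packageable 48 kb.

We will assemble long reads with vector retained, require reads crossing each backbone into unique sequence on both sides, and confirm by restriction digestion. Directly joined contigs will count as linked. Contigs separated by vector will be annotated and classified independently.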